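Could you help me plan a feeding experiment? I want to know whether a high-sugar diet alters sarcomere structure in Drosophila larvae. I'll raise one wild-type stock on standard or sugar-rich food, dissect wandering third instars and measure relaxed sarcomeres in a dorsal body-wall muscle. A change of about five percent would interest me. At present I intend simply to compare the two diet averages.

First find out whether a difference in growth could account for your five percent. In ventral-longitudinal muscles, sarcomere length correlates with larval size, and it is very likely that this persists within the third instar. Results are inconsistent between laboratories, however, and the relationship isn't established for dorsal muscles or for size differences caused by food. You will need to check both.

1. Keep rearing density equal and match age as closely as you can, since age might be what drives the correlation. Record any developmental delay on sugar.
2. Relax, pin and fix every larva in the same way. Extra stretch lengthens fibres and sarcomeres together.
3. In about 20 standard-food larvae spanning the size range, measure fibre length and sarcomere length in your dorsal muscle and fit a line. Make the same plot for sugar-fed larvae to see whether the trend is similar.
4. Multiply the control slope by the difference in mean fibre length between diets. Compare the product with five percent of the control sarcomere length. This is the step that decides your analysis.
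5. If the product is appreciable, try a fibre-length window that both groups occupy. It is doing its job if the leftover fibre-length difference, times the slope, is small beside your effect.
6. If the diet itself shifts fibre length, try fibre length as a covariate. Its accuracy as a correction is uncertain, and it can mask a real effect if altered sarcomeres are what changed the fibres.

Why would larger larvae have longer sarcomeres? The cause isn't settled. The titin Sallimus helps set sarcomere length, and increasing tension on it during growth is one possible explanation.

Use your simple comparison only if step 4 gives a convincingly negligible value. Otherwise, report the matched or adjusted result beside the raw one before claiming that sugar does more than change growth.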